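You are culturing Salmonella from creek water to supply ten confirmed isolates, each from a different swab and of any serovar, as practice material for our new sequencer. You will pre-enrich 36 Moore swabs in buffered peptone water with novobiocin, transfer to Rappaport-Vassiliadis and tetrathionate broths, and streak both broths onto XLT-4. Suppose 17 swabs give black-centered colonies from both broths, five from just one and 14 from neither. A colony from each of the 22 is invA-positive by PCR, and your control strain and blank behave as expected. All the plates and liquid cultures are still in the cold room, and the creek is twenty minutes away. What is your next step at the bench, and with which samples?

I have 22 swabs with an invA-positive colony and need ten isolates from different swabs, so I already have more than twice the candidates required. The control strain and blank behaved, which gives me no reason to suspect failed media or general contamination.

This enrichment and plating scheme is built around typical Salmonella that tolerate the selective agents and produce hydrogen sulfide. A creek may hold atypical strains that it misses, and the two broths can favor different serovars. That would matter for estimating prevalence or diversity, but any serovar will do here. The 14 negative swabs need no further work, and the five positive in only one broth are unsurprising given low numbers and differing selection.

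Could the black colonies be something else? Citrobacter can occasionally mislead on this agar, but typical appearance together with invA makes Salmonella very likely, and sequencing will settle identity. Different swabs could also carry the same clone, but my requirement is separate swabs, and repeated strains are still useful practice.

What does carry over to sequencing is purity. Detection only requires Salmonella to be present, whereas a clean assembly needs one strain. A colony on selective agar can sit on suppressed but living neighbors, which the PCR would not reveal. Ordinary restreaking deals with that. Returning to the broths or the creek would only produce more colonies at the stage I have already reached.

I will take the stored XLT-4 plates for twelve of the 17 swabs positive in both broths, giving ten plus two spares, and streak the PCR-tested colony from each onto nonselective agar for overnight growth at 37 degrees. After checking that each streak looks uniform, I will grow one well-separated colony for both the frozen stock and DNA extraction. The original plates can stay cold until the reads arrive. I am very confident that this will supply the ten isolates.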